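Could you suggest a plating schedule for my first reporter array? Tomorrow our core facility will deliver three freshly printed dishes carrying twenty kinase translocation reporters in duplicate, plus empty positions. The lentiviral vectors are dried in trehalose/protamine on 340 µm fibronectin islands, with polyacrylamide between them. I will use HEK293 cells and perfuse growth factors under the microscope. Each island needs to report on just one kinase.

Plan to seed with no rinse before or after adding the cells. Although washing seems likely to clear stray vector, it can increase cross-contamination, possibly by pushing vector or weakly anchored cells across the narrow gaps. An undisturbed print largely keeps its pattern.

Collect the dishes on ice and use them tomorrow, since freezing costs much of their transduction. Gently add your cells in complete medium to give about 40% confluence. Let the dishes stand untouched at room temperature for 30 minutes, then ease them into a 37 °C, 5% CO₂ incubator, keeping the medium and any floating cells.

Book the microscope for two or three days later, because by the fourth day the islands pile up and detach easily. Perfusion is fine once the array is established. At the empty positions, count fluorescent cells as a share of all cells to estimate contamination.

This advice has only qualitative support. You can test it by rinsing your third dish and comparing its empty positions with those of the other two.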